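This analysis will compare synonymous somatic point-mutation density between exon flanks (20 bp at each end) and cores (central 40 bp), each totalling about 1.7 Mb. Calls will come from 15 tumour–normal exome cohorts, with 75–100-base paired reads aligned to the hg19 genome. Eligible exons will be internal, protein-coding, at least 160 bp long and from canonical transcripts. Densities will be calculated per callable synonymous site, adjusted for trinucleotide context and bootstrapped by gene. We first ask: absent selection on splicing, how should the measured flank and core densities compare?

The densities should be about equal, giving a flank-to-core ratio near one, within bootstrap uncertainty. Both regions share the same exons, and hence expression and replication timing, while the adjustments account for sequence context, synonymous opportunity and callability.

Poorer unique alignment could hide flank mutations only if reads there were substantially more repetitive. However, a 75–100-base read covering a flank extends into coding sequence or nearby intron, both usually unique, and intronic sequence often helps distinguish paralogues and processed pseudogenes. Uncallable sites also leave the denominator. Alignment should therefore create no appreciable deficit, and we will use equality as the baseline against which flank depletion is judged.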